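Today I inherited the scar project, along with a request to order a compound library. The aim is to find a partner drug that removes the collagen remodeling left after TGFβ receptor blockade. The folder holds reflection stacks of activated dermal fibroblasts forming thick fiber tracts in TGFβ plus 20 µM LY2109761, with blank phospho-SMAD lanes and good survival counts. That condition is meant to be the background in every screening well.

I should retitrate LY2109761 against tract formation before ordering the library. The screen assumes that these tracts escaped the inhibitor, but at 20 µM the inhibitor may be making them through MEK–ERK. Blank SMAD lanes and living cells fit both explanations. My best hits could turn out to be antidotes to our own background drug.

I'll dilute in threefold steps down to about 0.25 µM and test every level with and without TGFβ, against matched DMSO. A dip around 2 µM followed by a rise would warn me, and tracts above baseline with drug alone would confirm stimulation. I can't just adopt 2 µM, because the evidence for that window is narrow and our feeding schedule could shift it.

Could I take a shortcut by adding PD0325901? No, because MEK inhibition also stops TGFβ-driven remodeling, as does ROCK inhibition. Either would look like an excellent partner whichever explanation held.

I'll use the lowest concentration that turns off SMAD and reduces tracts without lifting phospho-ERK or harming cells. If nothing remains above vehicle there, we need to rethink the screen.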